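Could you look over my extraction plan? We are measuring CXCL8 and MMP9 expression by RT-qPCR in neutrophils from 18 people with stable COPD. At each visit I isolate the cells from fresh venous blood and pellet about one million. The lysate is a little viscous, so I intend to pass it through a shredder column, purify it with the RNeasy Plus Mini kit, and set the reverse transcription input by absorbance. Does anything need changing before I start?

Go ahead as planned. Extra disruption matters when cells come mixed with bacteria, as in sputum. Tough bacteria probably survive the lysis buffer and carry their DNA past the gDNA eliminator column, so those samples need vortexing with small ceramic beads first. Your neutrophils come from the blood of clinically stable donors, so there is no such bacterial population to break open. Lyse them in Buffer RLT Plus, shred to reduce viscosity, run the eliminator column, and purify the flow-through. Include your usual controls without reverse transcriptase to check for human DNA.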